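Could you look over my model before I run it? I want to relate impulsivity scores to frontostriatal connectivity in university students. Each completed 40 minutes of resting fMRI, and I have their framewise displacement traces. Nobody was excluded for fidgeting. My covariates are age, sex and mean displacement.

Expand the motion covariate. Impulsive students might move in a different pattern even at equal means, and that pattern can relate to connectivity. Summarize each trace's size, spikiness (skewness, log maximum), frequency balance (wavelet variances) and persistence (Hurst index). Standardize these features across students, extract principal components, and test them against impulsivity. Covary about five. Then use permutation-tested partial least squares to ask whether the features predict connectivity once those components are regressed out, adding more until they cannot. Report both models, since adjustment can also remove real impulsivity variance.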